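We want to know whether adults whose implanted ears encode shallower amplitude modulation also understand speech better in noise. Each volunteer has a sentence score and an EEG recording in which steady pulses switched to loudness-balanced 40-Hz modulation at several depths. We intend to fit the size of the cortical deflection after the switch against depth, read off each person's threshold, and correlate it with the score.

Base each person's value on the 40-Hz steady-state response during modulation. The switch evokes one transient, which usually vanishes below full depth despite continued encoding, so fitted thresholds become inflated or indeterminate. Neurons following the envelope, however, keep oscillating at its frequency f.

A delay τ produces a phase lag of 360fτ degrees, so τ = slope/360. After interpolating across pulse artifacts, measure that slope using full-depth recordings at 34, 37, 40 and 43 Hz. Neural activity gives 30–50 ms, and artifact nearly zero. Relate speech scores to the shallowest depth with a significant, verified response, treating it as an upper bound.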